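Dear student,

Plankton ecologists reasonably expect genus-specific primers to amplify one genus. In Arctic water, however, those for Pseudo-nitzschia also copy DNA from a diatom of another genus, giving a plausibly sized product that inflates species counts until sequencing identifies it.

Listeria laboratories meet something similar when strains with altered marker genes give another serotype's PCR bands. Antibody typing or genome comparison reveals the mistake. Each test meets material its designers never surveyed, and needs an independent identifier.

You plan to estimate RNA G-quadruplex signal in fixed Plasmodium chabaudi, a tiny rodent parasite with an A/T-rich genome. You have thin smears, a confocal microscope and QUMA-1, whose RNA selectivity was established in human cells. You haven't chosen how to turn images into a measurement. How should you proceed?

You too are exporting a test, so unexpected sources may inflate its answer. The dye matches the primers, and DNA may supply the misleading band. In fixed P. falciparum, much of its signal is nuclear and DNase-sensitive, with only some sensitive to RNase. I suspect that whole-parasite intensity would overstate RNA in your species too.

Make nucleases your independent identifier before assigning any brightness to RNA. Expose stage-matched, permeabilised smears to buffer, DNase (about 0.12 U/µl), or RNases A and T1 for one hour at 37°C. Add 1 µM QUMA-1, with DAPI to check that DNA has gone. Measure the RNase-sensitive, DNase-resistant portion, and call it candidate RNA quadruplex signal.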